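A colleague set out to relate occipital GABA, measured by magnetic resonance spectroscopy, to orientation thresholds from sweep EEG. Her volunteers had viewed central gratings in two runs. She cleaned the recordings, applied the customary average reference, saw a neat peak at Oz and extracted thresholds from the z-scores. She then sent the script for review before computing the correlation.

The reviewer replied that noisy thresholds would weaken any real correlation, and that her reference leaves shared posterior noise largely untouched. "With bad channels repaired, re-reference to the average of Oz, O1, O2, POz and Iz, then redo the thresholds at each person's best single electrode. This behaves like a Laplacian. Your focal response will shrink, but the background can shrink more, lifting z-scores and reliability. The evidence is limited, so compare between-run ICC(3,1) for both versions, and choose before you look at GABA."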